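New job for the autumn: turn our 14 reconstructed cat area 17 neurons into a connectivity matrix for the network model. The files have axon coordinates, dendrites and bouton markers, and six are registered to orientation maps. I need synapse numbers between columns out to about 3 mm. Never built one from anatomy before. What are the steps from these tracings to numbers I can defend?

Build an average output profile for each cell type, then scale it by cell numbers. The step needing most defence is converting bouton markers into synapses.

1. Audit the files for shrinkage correction, cut branches and marking criteria. Treat territory beyond the reconstruction as missing data.
2. Align cells to the pia and layers, and define columns, starting with 100 to 250 µm bins to resolve orientation domains.
3. Count boutons by distance and target layer, separating terminal patches from the straight horizontal trunks linking them.
4. Convert each class to synapses. For superficial pyramids, multiply by about 1 in patches and 0.55 on trunks, where many swellings hold mitochondria but no vesicles. The trunk factor is uncertain and probably depends on which swellings were marked, so vary it from at least 0.4 to 0.7 and check with serial EM if possible. It mainly affects columns lying between patches. Other cell types need their own factors, so vary any that are unmeasured.
5. Allocate targets by dendritic availability, checking against EM. Roughly 80% of horizontal pyramidal synapses contact excitatory cells.
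6. Estimate orientation bias from the six registered cells, using shifted maps as the null.
7. Multiply mean output by the number of source neurons per column. Divide by synapses per connection if the model needs connected pairs.
8. Bootstrap over cells rather than boutons, and rerun the model across that range.

Fourteen cells will leave gaps, so label entries as measured or borrowed. Read Binzegger, Douglas and Martin (2004, Journal of Neuroscience) first, as their cat area 17 matrix supplies both a method and laminar totals for comparison.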